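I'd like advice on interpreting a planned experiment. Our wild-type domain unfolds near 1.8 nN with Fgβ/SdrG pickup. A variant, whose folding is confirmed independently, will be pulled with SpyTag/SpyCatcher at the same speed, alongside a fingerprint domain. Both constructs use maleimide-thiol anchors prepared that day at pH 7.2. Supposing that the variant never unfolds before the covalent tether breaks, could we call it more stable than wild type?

A missing peak often suggests a protein that was never folded, but your independent check covers that.

The difficulty is that survival shows only that something outlasted its holder, and your holders have different pasts. Where previous loading reinforces a holder, a first-use one applies the gentler test.

Your wild type probably benefits from anchors whose succinimide rings have hydrolyzed during repeated reversible pulls. The variant's anchors get a single pull, probably in their weaker, closed state. Even a destabilized variant might outlast them and be declared an improvement.

So you couldn't make that claim from the missing peak alone. Covalent pickup on these anchors can top out below the reversible handle. Read the actual detachment forces from single, fingerprinted tethers, give their median and upper percentiles, and claim stability only up to the forces reached. To rank the two proteins, put the variant on Fgβ/SdrG too and compare them at matched loading rates.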